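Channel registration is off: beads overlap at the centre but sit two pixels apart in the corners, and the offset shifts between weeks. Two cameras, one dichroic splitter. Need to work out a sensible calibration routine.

Take a bead calibration every imaging session and fit an affine transform to it. Overlap at the centre with errors in the corners usually means a small magnification difference or rotation between the cameras, which a simple shift can't correct. Weekly drift is common with two cameras.

Make a slide of 100 or 200 nm TetraSpeck beads on the same type of coverslip as your samples, sparse enough that the spots don't touch. Let the system warm up for an hour, and use your experimental objective, filters, binning and camera crop. Check that both cameras are in focus together, then image 10 to 20 fields, moving the stage to collect several hundred beads that cover the corners. This takes about five minutes.

Fit bead centres with 2D Gaussians, for example in ThunderSTORM, discard clumps and saturated spots, and pair nearest neighbours within about four pixels. Fit the transform with scikit-image, drop outliers and refit. Test it on fields you left out, aiming for a residual of 0.1 to 0.2 pixels, or about 10 to 20 nm. If the residuals still form a pattern near the edges, use a second- or third-order polynomial, or crop to the well-corrected region. Apply the correction to spot coordinates where possible, since warping images alters intensities and noise.

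Plot the raw offsets as arrows once. A radial pattern means magnification, while a swirl means rotation, which you can reduce by turning one camera. For the first few sessions, repeat the beads at the end. If they've moved beyond your residual, check for loose camera mounts, pulling cables, a poorly seated dichroic or an air vent blowing on the splitter. Always recalibrate after anyone touches the splitter.

Save each calibration with that day's data. Beads on glass miss chromatic error deeper in cells, so check the final accuracy on one cellular target labelled in both colours. The same sample gives you a realistic distance cutoff for colocalisation.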